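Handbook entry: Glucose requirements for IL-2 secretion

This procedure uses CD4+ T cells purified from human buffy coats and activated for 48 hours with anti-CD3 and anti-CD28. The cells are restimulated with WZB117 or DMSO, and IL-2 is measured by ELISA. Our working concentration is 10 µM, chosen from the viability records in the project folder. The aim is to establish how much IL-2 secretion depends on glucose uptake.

Validate the concentration first. WZB117 can depress respiration from 1 µM, whereas complete glycolytic blockade takes about 100 µM, so survival does not establish selectivity.

1. Measure baseline oxygen consumption (OCR) and acidification (ECAR) with glutamine but no glucose, so that drug effects cannot reflect blocked glucose import.
2. Give separate wells DMSO or 1, 5, 12.5, 25, 50 or 100 µM drug. Follow them for 25 minutes to reveal respiratory effects.
3. Add glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to verify that acidification is glycolytic.
4. Calculate inhibition as 1 − ΔECAR(drug)/ΔECAR(DMSO), using the rise after glucose. For retained respiration, divide OCR just before glucose by baseline, then by DMSO's ratio to correct for drift.
5. Require strong inhibition with respiration and viability within DMSO variation across donors. Expect that no dose may pass, and then test IL-2 by glucose withdrawal and add-back.

The evidence is limited and laboratories disagree, so confirm any passing dose in your culture medium for the full exposure.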